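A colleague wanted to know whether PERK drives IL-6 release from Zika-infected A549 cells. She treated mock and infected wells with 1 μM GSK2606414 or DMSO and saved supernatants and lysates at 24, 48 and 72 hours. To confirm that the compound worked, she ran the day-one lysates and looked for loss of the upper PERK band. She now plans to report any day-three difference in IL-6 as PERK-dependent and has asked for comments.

That report could credit PERK with an effect involving IRE1α. In this system, expect the drug to partly lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24. Even adding IRE1α to her day-one blot would miss this.

She should blot PERK, phospho-IRE1α, total IRE1α and a loading control at all three times, including thapsigargin controls with and without drug. With R as phospho-IRE1α over total, percent inhibition is 100 × (1 − R with drug / R with DMSO). She needs at least three independent experiments and a paired test on log ratios. She should also inspect the totals, since losing IRE1α protein inflates R. ATF4 and spliced XBP1 cannot substitute, because they fade while the sensors remain phosphorylated.

If phospho-IRE1α falls, she should titrate at 72 hours and read both sensors, though a selective dose may not exist. Without one, she should report that both were affected and test the IL-6 claim with PERK depletion or an unrelated inhibitor. The blots alone cannot distinguish off-target action from crosstalk.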